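Is breaking a part as good as taking it out? A growth-inhibiting enzyme with a mutated active site can spare yeast at low expression and still halt growth at high expression, probably through leftover catalysis. Compared only at the high level, mutant and normal enzyme look alike, and catalysis seems irrelevant.

Likewise, a plant hormone receptor rebuilt to recognise a synthetic chemical can still react to high doses of its old hormone, probably because the pocket keeps some affinity. Each protein behaves as advertised until it is pushed hard.

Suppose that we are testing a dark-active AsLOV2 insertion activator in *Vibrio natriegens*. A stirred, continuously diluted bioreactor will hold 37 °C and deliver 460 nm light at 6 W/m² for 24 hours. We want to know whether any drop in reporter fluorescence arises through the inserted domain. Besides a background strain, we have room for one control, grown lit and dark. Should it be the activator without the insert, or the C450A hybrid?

One choice removes the sensor, whereas the other only impairs it and so may give way under a heavy dose. C450A is the closer structural match, but it resembles the mutated active site and the rebuilt pocket, with accumulated light replacing abundant enzyme or hormone. Should its output drop alongside the test strain's, we would wrongly conclude that the domain was uninvolved. Nor does a modest intensity ensure a small dose, because exposure time multiplies it.

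Choose the insert-free activator. C450A is adequate for brief handling, but 16 hours at 6 W/m² drives such hybrids into the off state even in aerated *E. coli*. The same is plausible, though unproven, in this reactor. Compare fluorescence per unit density, looking for a test strain that approaches background while the insert-free strain remains high. Adopt C450A later only if it gives equal lit and dark output over the full 24 hours.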